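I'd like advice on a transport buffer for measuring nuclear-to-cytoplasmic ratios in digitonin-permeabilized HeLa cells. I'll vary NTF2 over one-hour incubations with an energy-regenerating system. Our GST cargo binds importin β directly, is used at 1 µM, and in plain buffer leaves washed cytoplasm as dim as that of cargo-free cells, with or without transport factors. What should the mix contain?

An hour's incubation often raises fears of nucleotide depletion, but your regenerating system handles that.

Whenever dilute protein bathes a large insoluble structure, I ask whether scattered weak attractions will keep it there. In this assay, cargo clinging to cytoplasmic remnants can shrink the ratio, and 0.01% Triton X-100 suppresses that. But the error requires retained cargo that contributes signal. Your cytoplasm matches the cargo-free level, so a blocker has nothing to remove.

Use ordinary detergent-free transport buffer with 1 µM cargo, 1 µM importin β1, 2 µM Ran and your energy system, varying NTF2 around 1 µM. Incubate at room temperature, wash, fix and measure at least 30 cells per condition.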